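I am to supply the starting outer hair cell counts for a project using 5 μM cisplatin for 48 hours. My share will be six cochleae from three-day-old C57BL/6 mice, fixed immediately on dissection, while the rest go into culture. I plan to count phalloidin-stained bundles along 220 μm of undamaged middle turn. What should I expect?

This strain is known for losing hair cells with age, but these pups are far too young for that. What gives me more pause is counting a part as a whole, since a sturdy remnant can outlive its owner. Cisplatin can leave bundles with no cell beneath, in about 7% of cells after this exposure, so survival counts in treated explants require an attached body.

That separation needs an injury and time for the body to disappear, however. My tissue will be fixed before meeting any drug or spending any time in culture, so each bundle represents a cell. I expect three essentially complete rows. I will stain with phalloidin, count the bundles at the same position in all six cochleae, and report the mean per 220 μm.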